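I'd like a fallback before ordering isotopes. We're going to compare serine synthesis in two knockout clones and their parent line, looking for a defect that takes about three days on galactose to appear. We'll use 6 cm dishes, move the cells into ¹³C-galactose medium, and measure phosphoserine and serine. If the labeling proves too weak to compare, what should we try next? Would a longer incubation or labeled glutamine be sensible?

Both of your alternatives keep the same restriction, that the label must ride on something the cells are living on. Where those nutrients feed a pathway only slowly, waiting longer may buy little. Yet a condition that takes days to set in often needn't be maintained perfectly during the few minutes needed to read it.

Galactose trickles into glycolysis, and an extended incubation risks poor growth, though the evidence on galactose tracing is thin. Glutamine leaves 3-phosphoglycerate weakly labeled even at 72 hours. You could spend weeks on these and abandon a real defect for lack of signal.

Order [U-¹³C₆]glucose, and consider trying it first. Establish the phenotype in ordinary galactose, then pipette a small volume of concentrated tracer into each dish without removing the medium. Pilot for the lowest dose that labels 3-phosphoglycerate well, and harvest at least three dishes per line at both 10 and 30 minutes. Over that interval the precursor should label similarly across lines, while an established block shows as reduced M+3 phosphoserine and serine. If precursor labeling differs, divide the product fractions by it as a rough correction. Rely on the 10-minute samples if phosphoserine plateaus, and the 30-minute ones if serine from the medium dilutes your signal.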